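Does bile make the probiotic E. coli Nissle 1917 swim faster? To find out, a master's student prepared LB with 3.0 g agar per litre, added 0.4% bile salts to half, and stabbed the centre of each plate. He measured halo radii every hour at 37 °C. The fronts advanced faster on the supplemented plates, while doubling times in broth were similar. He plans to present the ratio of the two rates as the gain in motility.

Start with what moves the front. Write its rate as u = f(M, g, F), where M is swimming behaviour, g is growth rate and F is gel firmness. With similar growth, his ratio is

R = f(M_bile, g, F_bile) / f(M_plain, g, F_plain).

R isolates a change in M only if the two values of F agree. Yet bile salts can soften this agar even at 0.1%, and a weaker gel should resist swimmers less. R could therefore exceed one with unchanged or even reduced motility. The evidence is qualitative and rests on a single preparation, so there is no known factor to divide out. The following steps are reasoned from the equation and are not a validated protocol.

1. **Measure F.** Pour sterile bile gels at 3.0, 3.5, 4.0 and 4.5 g/L beside the plain control. At 37 °C, record how far identical small beads sink in a fixed time. If bile changes nothing, no adjustment is needed.
2. **Equalise F.** Take the bile gel closest to the control in sinking depth. Choosing by halo size would force R towards one.
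3. **Vary F.** Equally firm gels can have different pores, so run neighbouring concentrations of both media. Plot u, the slope of radius against time, against firmness. A single curve is compatible with softening alone, whereas separate curves support a change in the cells.
4. **Move the treatment out of the gel.** Grow cells to mid-log phase with and without bile, wash gently, inoculate identical plain plates immediately, and measure early. F is now shared, but M_bile may relax towards M_plain, so R near one is inconclusive.
5. **Eliminate F.** Film cells grown and kept in each broth. Compare the motile fraction and speed, calculated as path length divided by time.

Step 5 deserves the most weight, since it retains bile and removes the gel. His present ratio shows faster spreading, with the cause still open.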